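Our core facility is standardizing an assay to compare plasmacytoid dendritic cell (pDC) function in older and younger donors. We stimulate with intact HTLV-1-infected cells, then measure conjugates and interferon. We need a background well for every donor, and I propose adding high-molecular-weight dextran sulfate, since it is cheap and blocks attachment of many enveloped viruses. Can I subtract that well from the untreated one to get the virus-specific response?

Please validate it first, because your background could exceed your signal. Blocking free particles says little about virus held in an intact cell-surface matrix. With these cells, heparin is expected to raise pDC contacts and interferon, probably by bridging the surfaces while virions remain sheltered. Dextran sulfate is also a long, highly charged chain and might do likewise. The heparin evidence is thin, however, and your polymer could behave differently.

Titrate it against untreated wells from the same donor, using one infected line and about 20,000 cells of each type. At 4–5 hours, determine image-confirmed conjugates as a fraction of conjugates plus all unpaired cells. Measure interferon at 20–24 hours. Include the envelope's receptor-binding domain as an inhibitor, and test the polymer alongside a soluble TLR7 agonist to expose direct effects on pDCs.

If both co-culture readouts increase and the agonist response does not, suspect added adhesion. Any claim about blocked infection needs its own transmission assay. For routine background, use pDCs with uninfected T cells, and check contact dependence with a 0.4 µm transwell.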